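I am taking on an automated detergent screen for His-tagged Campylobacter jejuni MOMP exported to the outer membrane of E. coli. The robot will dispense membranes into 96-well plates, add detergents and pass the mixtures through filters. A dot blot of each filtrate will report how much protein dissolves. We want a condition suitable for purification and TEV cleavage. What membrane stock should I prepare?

Every well inherits the stock's history. If I enrich outer membranes with sarkosyl, recombinant MOMP will stay insoluble in SB3-14, LDAO and octyl-POE, and blank dots could look like a folding failure. Adding more detergents would leave that shared pretreatment untested.

Untreated total membranes extract much better with 1% SB3-14 or 5% Elugent. Those will be my reference wells, checked against an ultracentrifuged sample because I am using filters. I will load the robot with total membranes and make Elugent the lead condition, since it allows TEV cleavage.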